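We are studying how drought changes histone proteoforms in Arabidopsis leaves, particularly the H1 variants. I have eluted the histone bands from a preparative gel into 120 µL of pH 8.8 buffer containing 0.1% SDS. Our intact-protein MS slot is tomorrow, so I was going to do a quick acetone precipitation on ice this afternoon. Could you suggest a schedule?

Tomorrow's spectra could wrongly suggest that your leaves lack H1 and carry novel +98 Da modifications. Acetone can cause both in alkaline gel eluates, and speed and ice are unreliable safeguards.

Spend the afternoon on trichloroacetic acid precipitation, which keeps H1 recoverable. Mix in 40 µL of 100% (w/v) stock to reach 25%, allow half an hour on ice, and centrifuge cold for ten minutes at 10,000 × g. Save the chilled acetone for two rinses of the acidic pellet, then dry and redissolve. This has had little testing, so check a histone standard alongside for both artifacts.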